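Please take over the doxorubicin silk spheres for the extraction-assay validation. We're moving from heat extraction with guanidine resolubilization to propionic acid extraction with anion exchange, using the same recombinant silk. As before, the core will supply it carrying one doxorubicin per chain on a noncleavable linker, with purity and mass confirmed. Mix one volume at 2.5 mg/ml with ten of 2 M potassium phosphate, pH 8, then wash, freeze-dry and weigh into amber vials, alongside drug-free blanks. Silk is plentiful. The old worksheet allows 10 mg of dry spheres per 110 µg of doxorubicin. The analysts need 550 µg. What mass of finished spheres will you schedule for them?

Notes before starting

The worksheet scales to 50 mg for 550 µg, so what I need to settle is whether its ratio survives the new purification. Acid extraction and anion exchange could change the silk's folding, associated ions and assembly, and hence the size and surface charge of the spheres. If I were soaking doxorubicin into them, that could shift the loading considerably. Here, though, the drug arrives covalently attached at one molecule per chain, so its share of the mass is set by the conjugate's composition.

I can check the old figure on that basis. A loading of 110 µg in 10 mg is 1.1 percent, and doxorubicin is about 544 daltons, which implies a conjugate of roughly 49 kilodaltons. That is sensible for a recombinant silk. The sequence and linker are unchanged, and any substantial acid clipping or carryover of host protein would show in the core's mass and purity results.

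Could precipitation change the ratio? The new material might salt out more or less efficiently in 2 M phosphate, but each chain lost to the supernatant takes its own drug with it. That alters how much silk I start with, and there is plenty. It leaves the content per milligram of recovered spheres alone. Nor should washing strip drug from a noncleavable linker. Doxorubicin dislikes prolonged alkali and light, but the pH 8 step is the same as before and the vials are amber.

Leftover phosphate or water could inflate the weighed mass. Those are governed mainly by washing and freeze-drying, and I see no reason for the upstream change to shift them enough to matter. Propionate should be largely gone after the column, conjugation and washes. None of this justifies a loading study.

I'll schedule 50 mg of finished, dry doxorubicin spheres, with the drug-free blanks made alongside. I'm confident that this supplies the analysts' 550 µg as closely as the old process did.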